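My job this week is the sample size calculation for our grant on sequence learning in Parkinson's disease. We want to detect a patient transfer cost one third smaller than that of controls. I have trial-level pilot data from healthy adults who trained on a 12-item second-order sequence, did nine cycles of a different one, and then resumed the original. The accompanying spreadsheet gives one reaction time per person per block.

Ordinarily I'd take transfer minus its neighbouring blocks, but that probably understates the cost I'm taking a third of. Adaptation starts within two or three cycles, and readjustment can slow the return block. Groups that adapt differently could also appear to have learned differently.

So I'll reopen the raw trials, with trials 3 to 26 fixed as my early window, and chart correct-response medians for every cycle. Initial cost is the early transfer median minus the end-of-training median, or minus the matching early training median if rests distort block openings. Adaptation is early minus equally long late transfer, corrected by that difference in the last training block. I'll score recovery apart, excluding three return cycles from any drift estimate.

The window is only a suggestion from limited gaze evidence. I'll check its split-half reliability and compare it with the whole-block cost on the same baseline, keeping the latter if transfer is flat.

For 80% power at two-sided 5% significance, each group needs roughly 16 × (SD ÷ difference)² people. Both inputs must come from the chosen score, since short windows are noisier.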